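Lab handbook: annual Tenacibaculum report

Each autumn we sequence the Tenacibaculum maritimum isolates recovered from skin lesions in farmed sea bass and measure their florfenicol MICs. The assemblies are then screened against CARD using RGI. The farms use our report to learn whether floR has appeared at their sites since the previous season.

1. Request Loose hits with `--include_loose`. Otherwise, a site can look clear because its floR, although complete and 99% identical, narrowly missed CARD's bitscore cutoff.
2. Whatever the label, retain matches spanning most of the reference, at 80–120% of its length and at least 80% protein identity. This removes weak matches and fragments. The limits are provisional, so inspect near misses.
3. Cross-check every isolate in ResFinder, including inexact matches, because it does not use CARD's cutoffs. Align floR directly wherever the programs conflict.
4. Report negatives as "not detected", citing versions and thresholds, since both affect detection.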